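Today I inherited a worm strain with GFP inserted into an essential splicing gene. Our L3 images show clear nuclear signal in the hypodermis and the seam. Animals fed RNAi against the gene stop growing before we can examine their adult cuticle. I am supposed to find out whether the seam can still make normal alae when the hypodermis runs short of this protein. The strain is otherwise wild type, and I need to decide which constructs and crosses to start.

My first thought was to cross in sid-1, since RNA made next door might empty the seam too. That assumes spread which may never appear. With transport intact, an intron-spaced GFP hairpin can silence the hypodermis strongly and leave a seam reporter visibly untouched. I will therefore inject the strain as it is.

I will use dpy-7syn1, apparently the driver behind that selectivity. The original dpy-7 promoter is slightly active during seam divisions, which would cloud any alae defect. A GFP hairpin should target my tagged transcript, and a red co-marker will show me who carries it.

I still need to verify confinement, because other labs do see spread from some tissues, and a small seam loss has not been ruled out. Separate hypodermal and seam reporters come first, followed by the tagged protein itself. Non-red siblings will determine the exposure for each tissue, and I will record every animal's signal as absent, reduced or unchanged.

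Only a dimmer seam would call for the sid-1 cross, to distinguish transport from leakage. Otherwise I can go on to compare alae in red and non-red adults.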